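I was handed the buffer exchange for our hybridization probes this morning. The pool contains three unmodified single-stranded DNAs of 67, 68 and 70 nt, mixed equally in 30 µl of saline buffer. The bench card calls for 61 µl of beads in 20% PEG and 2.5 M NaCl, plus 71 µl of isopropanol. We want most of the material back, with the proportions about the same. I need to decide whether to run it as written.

I should follow the card unchanged. Its volumes work out to about 44% isopropanol and 7.5% PEG. Those conditions would skew a pool containing strands below about 40 nt, since such strands mostly remain unbound and get discarded with the liquid. My shortest probe is 67 nt, long enough for essentially full binding, so all three should come back in similar proportions. Extra isopropanol would gain me nothing. I will bind, wash and elute as usual, then record the concentration and pass the pool on.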